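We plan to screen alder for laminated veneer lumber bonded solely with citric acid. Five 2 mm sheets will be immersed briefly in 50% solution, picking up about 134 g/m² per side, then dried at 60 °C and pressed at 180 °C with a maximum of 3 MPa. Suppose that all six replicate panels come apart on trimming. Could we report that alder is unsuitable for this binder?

You would be judging a material from a single way of assembling it, one in which both partners in each joint carry the treatment. If bonding relies on the partners' own surface polymers, that arrangement can fail even with a perfectly suitable material. The reason is unknown, and replication won't expose the problem, because every replicate shares it.

Poplar shows the danger. It bonds well with citric acid, yet delaminates severely when two equally coated faces are paired, so a screen like yours would reject it. Whether alder responds that way is unconfirmed, but your result could be a false negative. You could report only that immersed alder failed under those conditions.

To make a fair test, add panels in which just one face at each bond line is coated and the opposing wood is untreated. Spray 134 g/m² of solution on the upper sides of the lower four sheets and leave the top sheet alone. Add another set with 67 g/m² on each mating face, since immersion doubles the quantity as well as changing its placement. Dry all sets for six hours and press them identically. If the one-face panels stay closed and exceed 1 N/mm² in dry shear, alder can be bonded. If every set fails, run one-face poplar as a process control before attributing anything to the species.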